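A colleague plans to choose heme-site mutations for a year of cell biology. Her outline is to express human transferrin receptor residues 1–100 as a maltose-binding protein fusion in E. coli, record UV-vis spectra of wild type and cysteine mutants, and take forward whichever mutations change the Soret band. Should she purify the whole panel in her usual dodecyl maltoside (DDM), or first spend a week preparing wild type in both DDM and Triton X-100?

Her screen needs a wild-type signal that mutants can lose. This fragment shows a two-thiolate split Soret band in Triton but mostly lacks it with the DDM recipe, where wild type already resembles cysteine mutants. She could discard the very mutations she wants.

She should spend the week. Divide one membrane batch, using 1% Triton to solubilize and 0.1% afterward, alongside 2% then 0.2% DDM. Compare imidazole-free spectra. If they match, either recipe serves. If only one reproducibly splits the band, that doesn't establish native coordination, but she should screen wild type and mutants together with that detergent at those concentrations.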